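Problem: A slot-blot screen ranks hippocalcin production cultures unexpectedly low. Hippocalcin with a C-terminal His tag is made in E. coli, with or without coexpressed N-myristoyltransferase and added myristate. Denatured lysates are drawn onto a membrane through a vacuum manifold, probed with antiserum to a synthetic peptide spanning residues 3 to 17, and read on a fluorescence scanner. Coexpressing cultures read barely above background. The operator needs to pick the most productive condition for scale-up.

Possible cause: The screen may be penalizing successful myristoylation. Antibodies to an unmodified N-terminal peptide can fail to bind beside the fatty acid, even when the protein is unfolded and the immunogen excludes Gly2. Picking the brightest slot could select the least modified product. The evidence is narrow and comes from westerns, so verify the effect with your serum and format.

Test: Purify hippocalcin made with and without the transferase, and confirm complete modification by a 210 Da gain in intact mass. Apply dilutions of both to duplicate membranes, including lysate without hippocalcin as a blank. Probe one with the serum and the other with anti-His. Using linear signals, divide serum by anti-His and normalize to the unmodified standard. This gives r for the modified standard and R for each culture.

Remedy: If r is near one, the original ranking stands. If r is near zero, rank yield by anti-His and estimate the unmodified fraction as (R − r)/(1 − r), validating it with known mixtures. A slot that is blank with both antibodies is no evidence of myristoylation.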